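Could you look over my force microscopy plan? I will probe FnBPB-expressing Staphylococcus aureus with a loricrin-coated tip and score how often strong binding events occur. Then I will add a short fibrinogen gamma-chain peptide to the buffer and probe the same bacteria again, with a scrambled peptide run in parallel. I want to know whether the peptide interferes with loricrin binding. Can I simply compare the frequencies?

Yes. Competition becomes misleading when healthy corneocytes are precoated with FnBPB's own N2N3 domain, which can leave bacterial counts apparently unchanged even though FnBPB mediates attachment. That experiment calls for the domain of another adhesin sharing the ligand. Your competitor is a piece of a ligand, so you are adding no adhesin domain, and this peptide does make strong FnBPB-loricrin binding less frequent.

Hold contact time and retraction speed constant, and calculate each bacterium's fraction of curves with strong events before and after addition. Read a drop beyond that with scrambled peptide as inhibition.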